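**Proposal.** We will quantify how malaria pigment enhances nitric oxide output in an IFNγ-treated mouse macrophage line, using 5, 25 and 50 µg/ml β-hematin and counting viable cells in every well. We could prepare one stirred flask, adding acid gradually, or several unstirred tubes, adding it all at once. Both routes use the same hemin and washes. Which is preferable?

**Review.** Toxicity at the top dose is the obvious objection, but your viability counts would reveal it. The real difference between the routes is how quickly a solid comes out of solution. That governs its fineness, and hence the area that cells encounter at a fixed mass.

The tubes favour clumped nanocrystals. At your top dose, expect about three times the nitrite of IFNγ alone, against twice for parasite-sized crystals, probably because of the added area. The tubes could look like the better synthesis while giving the poorer likeness.

Choose the flask, because undersized crystals inflate potency per microgram. Add propionic acid dropwise over 20 minutes to about pH 4, switch off the stirrer, and keep at 70°C for 18 hours. Accept only batches of uniform 0.8–1.0 µm crystals by scanning electron microscopy. The smaller response isn't automatically closer to nature, however, since natural pigment can stimulate more than acid-precipitated hemozoin. Add a natural pigment arm, matched for heme.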